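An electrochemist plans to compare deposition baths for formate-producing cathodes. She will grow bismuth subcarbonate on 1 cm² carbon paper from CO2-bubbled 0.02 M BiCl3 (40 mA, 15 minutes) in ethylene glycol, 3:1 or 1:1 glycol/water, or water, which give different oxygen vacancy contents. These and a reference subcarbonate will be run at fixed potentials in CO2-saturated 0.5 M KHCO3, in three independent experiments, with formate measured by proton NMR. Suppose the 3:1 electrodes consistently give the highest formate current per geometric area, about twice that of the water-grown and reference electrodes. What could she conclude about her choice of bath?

Formate current per geometric area combines how much surface is exposed with how active that surface is. Changing the glycol content alters viscosity, BiCl3 hydrolysis and nucleation, so loading and roughness could easily differ twofold, enough to explain the whole advantage. That would matter if she credited oxygen vacancies with making each site more active, which would require at least a comparison of accessible surface areas. For choosing a bath, however, extra working surface is a real benefit, since it also yields more formate from the same piece of carbon paper.

She can conclude that 3:1 glycol/water is the best bath tested, giving about twice the formate output of the water-grown and reference electrodes under these conditions.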